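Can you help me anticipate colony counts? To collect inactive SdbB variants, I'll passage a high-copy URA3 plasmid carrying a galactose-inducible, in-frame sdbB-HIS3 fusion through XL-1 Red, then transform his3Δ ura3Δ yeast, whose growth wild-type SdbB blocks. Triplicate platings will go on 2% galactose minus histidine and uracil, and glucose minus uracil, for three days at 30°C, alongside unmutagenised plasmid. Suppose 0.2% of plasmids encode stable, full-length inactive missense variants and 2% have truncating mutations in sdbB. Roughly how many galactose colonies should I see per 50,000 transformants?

Selection through a C-terminal His3 fusion suits proteins that remain active with an extension and whose coding sequence must be translated to the end before His3 is made. Under those conditions, active SdbB blocks growth, truncated SdbB leaves the cell without His3, and only full-length inactive variants form colonies. Among 50,000 transformants, the stated frequencies give 100 missense variants and 1,000 truncations.

The first requirement is that the fusion stays toxic. This would fail for a protein needing a free C-terminus, such as one carrying a prenylation motif. SdbB is a Legionella effector of the alpha/beta-hydrolase type, with no evident requirement of that kind. Any C-terminal secretion signal serves delivery from the bacterium and is unnecessary when the protein is made inside yeast. Loss of toxicity is therefore unlikely, and the unmutagenised plasmid tests it directly.

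The second requirement is that truncations really remain histidine auxotrophs. Stop-codon readthrough or initiation at a downstream methionine could supply some His3 from a strongly expressed, high-copy gene. About a tenth of all truncations would have to escape to double the count. However, readthrough is usually inefficient, nonsense-mediated decay lowers the transcript level, and downstream initiation mainly rescues favourably placed early mutations. A few escapers or tiny colonies are plausible, but they are unlikely to dominate at three days. Mutations that silence the promoter also remove His3, so they add little.

The expected yield is therefore roughly 100 galactose colonies per 50,000 transformants counted on glucose, or about 0.2%, perhaps somewhat fewer because plating directly onto galactose can reduce recovery. Most should carry full-length inactive missense variants, the roughly 1,000 truncation transformants should largely fail to grow, and the unmutagenised plasmid should give few or no colonies.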